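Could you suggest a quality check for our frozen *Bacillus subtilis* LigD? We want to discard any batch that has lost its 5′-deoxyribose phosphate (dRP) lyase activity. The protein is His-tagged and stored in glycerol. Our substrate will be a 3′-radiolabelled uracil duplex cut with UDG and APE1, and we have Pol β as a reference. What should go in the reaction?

Start with the DNA. Yours has a one-nucleotide gap beside the dRP, so you would be asking an enzyme with several jobs to do one of them on an unfinished structure. Proteins often rely on neighbouring pieces for extra contacts or correct positioning, and can seem inactive when one is absent. Some antibody fragments, for instance, bind a receptor on cells only when a drug occupies it, because they can touch both. Staining without the drug misses them.

For LigD, the missing piece is the nucleotide in the gap, probably because the upstream 3′ end must abut the downstream duplex. Pol β has no such need. In a bare lyase buffer your reference would work, and you would throw out good batches.

This LigD releases dRP detectably only after the gap is filled, so supply metal and nucleotide even though the cleavage itself needs neither. Use 0.6 mM MnCl₂ and 10 µM templated dNTP, with no excess EDTA. Incubate 60 nM enzyme with 0.5–1 nM DNA for 30 minutes at 30°C, stabilise with 100 mM fresh NaBH₄ on ice, and run 20% urea-PAGE. Compare each batch with fresh enzyme and a no-enzyme lane, counting 5′-phosphate, adenylated and ligated products as release.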